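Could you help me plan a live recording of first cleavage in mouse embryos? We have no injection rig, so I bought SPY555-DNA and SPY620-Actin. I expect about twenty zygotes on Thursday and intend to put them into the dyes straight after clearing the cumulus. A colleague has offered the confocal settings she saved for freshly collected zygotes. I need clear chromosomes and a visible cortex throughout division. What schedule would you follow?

I would add one step ahead of the dyes, which is to take off the zona pellucida. People usually leave it because small molecules should pass through such a porous coat, yet mouse zygotes are reported to label much more strongly without it. Compensating with extra dye or light could disturb the division you want to record.

1. Put a few cumulus-free zygotes at a time into acid Tyrode's. Keep watching, and lift them out the moment the zona disappears.
2. Rinse at once through several drops of KSOM. Pipette gently, as they will now stick and damage easily.
3. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes labeling less consistent.
4. Wash into medium with both dyes at 1:1,500, move the embryos to the chamber in it, and then add mineral oil.
5. Choose exposures on a few zygotes that have been through all these steps, allowing room for bright condensed chromosomes. If your colleague's embryos were intact, her settings may saturate yours and give them needless light.
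6. Compare mitotic timing and cleavage with unstained embryos, both intact and zona-free, to distinguish acid injury from the effects of dye or light.

These amounts are workable starting values. The brightening itself is a qualitative observation from one laboratory, so check it on Thursday by staining a few intact siblings alongside. Image both groups at the same unsaturated settings, subtract background, and divide the zona-free intensity by the intact intensity in each channel.

If a later procedure requires the zona, you will have to accept a weaker signal or borrow a rig to inject reporter mRNA.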